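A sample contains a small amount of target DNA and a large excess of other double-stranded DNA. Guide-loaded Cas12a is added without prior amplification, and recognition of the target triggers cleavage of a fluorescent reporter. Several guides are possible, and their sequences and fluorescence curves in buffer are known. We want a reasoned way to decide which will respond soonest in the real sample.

Begin with one searching enzyme. A PAM alone barely detains it, whereas a PAM with a matching seed creates a decoy. Suppose it meets decoys at rate kD, where D is their concentration, and stays for an average time τ. Each second of free searching then costs another kDτ seconds, so the search lengthens by roughly 1 + kDτ.

Counting decoys estimates only D. In random DNA, expected D is identical for all seeds, yet slowdowns differ severalfold, so the seed's own behavior must matter. GC-rich hybrids may persist longer, uracils may add wobble pairs, and purines may speed invasion of the true target. These explanations are unproven, and the expression cannot predict rates.

Rank empirically instead, using the guide's first eight spacer bases. Seek roughly five or more purines, then low GC, and avoid pyrimidine-rich seeds, particularly uracil-rich ones.

Evidence beyond AsCas12a in random DNA is thin, so run triplicates with and without your background. Subtract no-target controls and calculate r = (time to half-plateau with background) / (time without). Low r indicates robustness, while the smallest numerator identifies the fastest guide.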